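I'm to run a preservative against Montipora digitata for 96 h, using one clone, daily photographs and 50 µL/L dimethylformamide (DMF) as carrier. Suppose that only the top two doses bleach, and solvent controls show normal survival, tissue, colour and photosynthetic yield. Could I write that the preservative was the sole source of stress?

That sentence would turn a few missing responses into the absence of any response. When a sign depends on extra steps, real activity can go on without it. I remember that a revived protease can digest proteins yet resist the inhibitor used to identify it, possibly because inhibition needs a fit that cleavage doesn't.

My endpoints could similarly acquit DMF, and I'd count one stressor where there may be two. This coral can eject its digestive filaments below the accepted 100 µL/L, though those endpoints miss any effect even at 1,500. Nobody knows why, or whether it alters another chemical's toxicity.

So I couldn't write it. I'll dose from saturated seawater instead, stirred in glass for 48 h and settled for an hour. Failing that, I'll use about 6 µL/L DMF, score ejection in solvent and seawater controls, and flag any excess as possible confounding.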